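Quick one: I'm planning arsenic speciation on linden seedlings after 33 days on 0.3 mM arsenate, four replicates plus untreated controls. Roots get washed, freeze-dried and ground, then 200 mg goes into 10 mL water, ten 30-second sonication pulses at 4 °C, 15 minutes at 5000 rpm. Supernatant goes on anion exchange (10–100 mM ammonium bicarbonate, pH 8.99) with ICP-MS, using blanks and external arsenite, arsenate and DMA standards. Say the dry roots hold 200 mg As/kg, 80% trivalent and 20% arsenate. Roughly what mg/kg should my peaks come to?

With complete recovery, 200 mg of root in 10 mL would give 3.2 mg/L trivalent arsenic and 0.8 mg/L arsenate, corresponding to 160 and 40 mg/kg. But your standards are free ions that are already dissolved, so they cannot correct for arsenic that never reaches the detector.

That matters because roots reduce arsenate and bind much of the resulting arsenic(III) to thiols in phytochelatins, glutathione and proteins. Five minutes of sonication in cold water should release free oxyanions and some soluble complexes, but arsenic attached to insoluble protein or cell walls will go into the pellet. Extracted complexes may partly dissociate to arsenite at pH 9, while those that survive can be retained or smeared on the column. These losses fall mainly on the trivalent pool, so they won't cancel in the species ratio. For example, recovering 40% of the trivalent arsenic and 80% of the arsenate gives 64 and 32 mg/kg, which reads as 67% trivalent, with perfectly good blanks and standards.

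Oxidation during handling could also move some arsenite into the arsenate peak. Converting a tenth of the trivalent pool would add 16 mg/kg to it, though with cold extracts run promptly I would expect this to matter less than recovery.

So expect the peaks to sum to well under 200 mg/kg, with arsenite taking most of the loss. As a rough planning estimate, I would allow for 30–100 mg/kg arsenite, 25–40 mg/kg arsenate and little or no DMA, though the actual recovery has to be measured. Digest the powder, pellet and supernatant for total arsenic, and compare the supernatant total with the summed peaks to separate extraction loss from column loss. Report the peaks as water-extractable species alongside those recoveries, and use XANES on frozen roots if you need the whole-tissue oxidation state.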